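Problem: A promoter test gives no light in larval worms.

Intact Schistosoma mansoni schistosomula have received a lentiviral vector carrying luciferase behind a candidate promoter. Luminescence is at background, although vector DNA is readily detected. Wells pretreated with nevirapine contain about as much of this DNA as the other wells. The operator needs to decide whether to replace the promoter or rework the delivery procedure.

Interpretation: The nevirapine wells do not show that delivery failed. Similar treated and untreated signals are expected in these larvae and can accompany integration. Nevirapine needs no metabolic activation, and changing drug class is no dependable remedy.

Action: Repeat the exposure with DNase-treated vector, giving one group active material and another the same dose heated for two hours at 65°C. Assay early and late cDNA after 24–48 hours. Then sequence junctions, retaining vector ends attached to at least 30 uniquely mapped host bases at mapping quality 30. Discard duplicates, combine sites within 250 bases, and tally separately the direct joins between host DNA and the terminal CA of the long terminal repeat.

Decision: If heating removes the signal and authentic junctions appear, investigate the promoter and cassette integrity, since integration does not guarantee expression. If the signal survives heating or junctions are absent, look for residual plasmid or unintegrated DNA.

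Limits: Drug insensitivity is documented only narrowly. Testing the same stocks in mammalian cells will reveal faulty reagents, but cannot establish drug action in worms.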